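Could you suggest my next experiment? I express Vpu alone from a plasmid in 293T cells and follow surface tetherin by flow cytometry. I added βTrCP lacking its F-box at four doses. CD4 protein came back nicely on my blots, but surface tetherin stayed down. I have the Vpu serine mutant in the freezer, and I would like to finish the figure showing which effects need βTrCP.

That construct can rescue one substrate and miss another βTrCP-dependent target at every dose, so your tetherin result is inconclusive.

Delete βTrCP1 and βTrCP2 together and sequence all alleles. Reintroduce them individually, prioritizing βTrCP2, which Vpu mainly uses. Score each line as tetherin without Vpu divided by tetherin with Vpu. A fall toward one that reverses on add-back shows dependence.

Run your serine mutant throughout. If it still differs from wild type in the knockout, remember that it can also lose AP-1/AP-2 binding, and check whether direct clathrin linkage closes the gap.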